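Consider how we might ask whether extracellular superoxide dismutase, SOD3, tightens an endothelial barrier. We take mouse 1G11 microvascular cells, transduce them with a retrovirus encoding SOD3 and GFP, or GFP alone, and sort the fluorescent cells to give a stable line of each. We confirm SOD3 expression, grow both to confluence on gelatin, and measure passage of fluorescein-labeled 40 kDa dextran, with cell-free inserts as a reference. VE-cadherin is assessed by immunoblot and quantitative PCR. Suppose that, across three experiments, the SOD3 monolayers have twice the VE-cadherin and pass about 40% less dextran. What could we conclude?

The dextran starts in the upper chamber, crosses the cells, gelatin and filter, and is counted as fluorescence below. Along the way, some could stick to the support or be taken up by cells. But the supports are the same for both lines, dextran adsorbs poorly, and a monolayer takes up only a tiny fraction of the upper reservoir, too little to deplete the supply by 40%. At this size, passage across cultured endothelium is mostly between cells. The filter adds resistance in series, which would slightly understate the difference, and your cell-free inserts show by how much.

The label might also be altered after crossing. SOD3 is secreted and makes hydrogen peroxide, so one could imagine it oxidizing fluorescein. However, it only speeds the conversion of superoxide that is already being produced, and the resulting peroxide levels are low and react poorly with fluorescein without a catalyst. Destroying 40% of the signal is implausible. GFP stays essentially inside the cells and is present in both lines.

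Finally, the lines could differ for reasons other than SOD3, such as insertion sites or packing density. Sorted populations average over many insertions, the GFP control has had the same handling, and both are assayed at confluence. A chance difference this large is unlikely, although an independent transduction would strengthen the case.

You could reasonably conclude that SOD3 overexpression tightens the 1G11 barrier to 40 kDa dextran, reducing passage by about 40%, and raises VE-cadherin about twofold. A matching rise in mRNA would point to increased transcription or transcript stability. The results do not yet show that the extra VE-cadherin causes the tightening, or that dismutase activity is needed. Junctional staining with partial knockdown of VE-cadherin to control levels would address the first question, and a catalytically inactive SOD3 the second.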